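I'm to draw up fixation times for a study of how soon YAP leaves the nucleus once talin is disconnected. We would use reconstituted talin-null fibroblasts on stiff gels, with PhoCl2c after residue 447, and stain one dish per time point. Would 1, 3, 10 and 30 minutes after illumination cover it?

All these times are counted from an event that I won't see. If a mechanical release comes late or never, the response inherits the delay, and fixed samples can't tell me whose delay it is. I could end up calling YAP sluggish while talin was still attached.

Can I rely on the load to separate the pieces? No. Talin containing PhoCl or PhoCl2c leaves cells spread even after long exposures near 1,000 mW/cm². With the cause unknown, I have no lag to subtract.

So I'll request AsLOV2-Zdk2 before booking anything. It carries these forces for minutes in darkness and opens with 458 nm pulses at about 3 mW/cm². I want V416L because it rebinds slowly, and I'll keep pulsing until fixation, since the break is reversible. First I'll film the two tagged halves separating, alongside a light-insensitive control given the full exposure. Then I'll count my four times from the observed release.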